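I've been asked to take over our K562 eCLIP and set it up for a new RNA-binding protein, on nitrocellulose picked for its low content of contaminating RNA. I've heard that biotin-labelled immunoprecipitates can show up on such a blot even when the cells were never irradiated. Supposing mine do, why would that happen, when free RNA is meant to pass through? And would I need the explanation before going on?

The effect itself is real. In K562 and HepG2 eCLIP, some nitrocellulose gives signal from non-crosslinked immunoprecipitates, usually near a tenth of the crosslinked signal and sometimes a fifth or higher. The choice of product affects the amount.

The reason is unsettled. The membrane might retain RNA that has no covalent bond to protein, or the label might be moving along with protein. A dark lane wouldn't tell me which, so I shouldn't call it free RNA. The membrane property responsible is also unresolved. A low-contaminant product can give more of this signal than another, but that doesn't establish a rule about cleaner membranes.

Fortunately I can make my decision without a mechanism.

1. I'll prepare two pellets of 20 million cells, crosslink only one, and take them through identical immunoprecipitations.
2. At the RNA adapter ligation, I'll substitute 500 pmol of pCp-biotin in each sample.
3. I'll run SDS-PAGE and transfer both lanes to our membrane, under the conditions I'll use for libraries.
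4. I'll detect by chemiluminescence, measure the region to be excised in one unsaturated exposure, and divide the no-UV value by the crosslinked value.
5. If the answer exceeds about 0.2, I'll make libraries on a lower-background product as well as ours, with replicates and size-matched inputs. That number is a working guide and isn't proven to predict library quality.
6. I'll then see whether fold-enrichments and significant peaks agree across products about as well as replicates on one product. I want both measures because, for an occasional protein such as FXR2, peaks replicate less well while enrichments still correlate.

I expect agreement, since this background generally changes input-normalized profiles very little. Switching just for a prettier blot could also put more membrane-derived RNA into my libraries, especially the inputs. If the control is faint beside a clear crosslinked lane, or the profiles match, I'm keeping our membrane and the data.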